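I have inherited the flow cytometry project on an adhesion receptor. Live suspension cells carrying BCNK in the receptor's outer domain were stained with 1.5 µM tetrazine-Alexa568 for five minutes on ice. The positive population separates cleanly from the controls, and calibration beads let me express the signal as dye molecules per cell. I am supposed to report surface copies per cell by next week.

My beads count dyes, so I still need the fraction of receptors carrying one. Solution kinetics won't supply it, because cell-surface labeling runs quickly for a minute or two and then creeps. I should expect around one receptor in five, whichever instrument reads the cells. Longer or warmer staining would gain little, and raising the dye risks damage for a modest return.

I'll make a cytoplasmic eGFP fusion, stain it identically, and take an aliquot to the confocal. Correlation spectroscopy in solution at the imaging settings will give each fluorophore's brightness, B = count rate / particle number. The dye standard first needs 30 minutes with 500-fold excess BCNK to relieve quenching.

For 15-40 cells, I'll collect unsaturated photon counts under a shared membrane mask and calculate N = mean counts / (pixel dwell time × B). The labeled fraction is 0.8 × N(dye) / N(eGFP), allowing for dark eGFP. I'll divide my background-subtracted cytometer counts by it.

Experience elsewhere is mixed, so a fivefold correction remains a planning guess until I've checked it.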